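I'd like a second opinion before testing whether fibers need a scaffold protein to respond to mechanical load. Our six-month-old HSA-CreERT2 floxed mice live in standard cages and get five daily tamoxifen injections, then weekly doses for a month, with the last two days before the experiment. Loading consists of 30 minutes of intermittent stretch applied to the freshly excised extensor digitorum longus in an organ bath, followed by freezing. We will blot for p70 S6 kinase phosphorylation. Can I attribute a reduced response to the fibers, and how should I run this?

Yes, and you can keep your schedule. HSA-CreERT2 becomes questionable when tamoxifen is present while satellite cells are differentiating, as happens during days of overload in a living mouse. Their progeny turn on the promoter and may lose the gene too. Your muscles are first loaded after excision and are frozen half an hour later. Satellite cells are essentially quiescent throughout dosing, and they cannot differentiate and fuse in that time. You therefore need no extended washout or estimate of incoming nuclei.

1. Give identical tamoxifen injections to Cre-positive mice and floxed Cre-negative littermates, matched for sex and age. This accounts for effects of the drug itself, including the recent dose.

2. Confirm recombination by PCR and loss of the scaffold by blotting unstretched muscle. Some signal may remain from other cell types, so use immunostaining if you need to locate it. Allow more time if the protein persists in fibers.

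3. Dissect both muscles by their tendons and equilibrate them at optimal length in oxygenated buffer. Keep temperature and equilibration time constant.

4. Stretch one muscle and hold its partner unstretched for the same period. Randomize which leg receives the stimulus, and freeze both promptly.

5. Blot for phosphorylated and total p70 S6 kinase, placing both genotypes and both conditions on each gel.

6. Test the interaction between genotype and stretch, treating the two muscles as paired within each mouse. Report baseline values too, since a shifted baseline can distort fold changes.

A smaller response with confirmed protein loss supports a requirement in the fibers.

Revisit the dosing if you later move to surgical overload. Findings on progenitor recombination vary between labs, so in that setting you would check sorted differentiating myogenic cells on days 3–7. The bath experiment can go ahead as planned.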